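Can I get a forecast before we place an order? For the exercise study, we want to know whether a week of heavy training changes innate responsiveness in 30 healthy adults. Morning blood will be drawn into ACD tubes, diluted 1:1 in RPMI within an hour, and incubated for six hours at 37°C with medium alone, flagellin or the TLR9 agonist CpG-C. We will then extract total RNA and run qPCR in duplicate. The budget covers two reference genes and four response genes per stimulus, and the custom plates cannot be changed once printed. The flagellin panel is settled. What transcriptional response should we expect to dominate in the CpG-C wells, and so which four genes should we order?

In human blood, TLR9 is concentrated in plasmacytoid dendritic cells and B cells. That distribution suggests interferon, but I should ask where the expectation comes from. It rests largely on purified cells in culture medium. Your wells will contain roughly a quarter plasma, along with citrate, red cells and neutrophils. Any estimate of interferon output would assume that the dendritic cells respond to an oligonucleotide there as they do after isolation, which is exactly what is uncertain.

Nothing in the stated facts resolves this. What has been found experimentally is that CpG-C in ACD whole blood, read at six hours, tends to produce an IL-1 and NF-κB pattern with little induction of interferon-stimulated genes. Nobody has firmly established why. The support is limited, and other whole-blood protocols do yield interferon, so it needs checking locally.

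I would plan for inflammatory genes to dominate and order IL1B, IL6, CCL3 and TNF. My one precaution is a three-donor trial before the plates are printed, using your own CpG-C, tubes and timing, with IFIT1 and MX1 measured alongside the four candidates. Switch only if the interferon genes clearly lead. I consider the inflammatory panel the better bet, though far from certain.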